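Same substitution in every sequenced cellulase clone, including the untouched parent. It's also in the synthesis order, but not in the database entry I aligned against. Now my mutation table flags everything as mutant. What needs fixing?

Your alignment reference needs fixing. The substitution was in the synthesis order, so every clone inherited it from the parent. Realign against the verified parent sequence and regenerate the table, checking that the parent now shows no mutations and the residue numbering still matches. Note the difference from the database entry once in your methods.

Your comparisons with the parent remain valid. Check whether the order came from another accession or included a deliberate change, and consider reverting it only if it was a mistake and you need a true wild-type comparison.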